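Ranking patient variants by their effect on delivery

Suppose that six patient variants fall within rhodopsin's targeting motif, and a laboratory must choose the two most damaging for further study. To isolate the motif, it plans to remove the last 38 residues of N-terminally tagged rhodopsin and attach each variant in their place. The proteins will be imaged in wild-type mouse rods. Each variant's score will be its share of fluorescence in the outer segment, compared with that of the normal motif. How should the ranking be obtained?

Build the series with the native lysine restored between the last transmembrane helix and the motif. The planned cut removes this residue, and in wild-type mouse rods tailless rhodopsin needs both lysine and motif to reach the outer segment. Without the lysine, even the protein carrying the normal motif is held in the endoplasmic reticulum (ER). Harmless and damaging variants would then look alike, and their order would reflect noise.

Four constructs set the scale: the bare truncation, motif alone, lysine alone, and lysine followed by the normal motif. Image them beside full-length, untargeted and ER-resident references. For each rod, calculate F, the outer segment signal divided by the whole-cell signal. Then score each variant on the lysine-containing backbone:

Relative activity = (F for variant − F for lysine alone) / (F for lysine plus normal motif − F for lysine alone).

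Expect the normal motif to deliver only about a third of this shortened protein, so scoring against full-length rhodopsin would make even a harmless variant look defective. Use lysine plus normal motif as the standard, and take forward the two variants with the lowest relative activity.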